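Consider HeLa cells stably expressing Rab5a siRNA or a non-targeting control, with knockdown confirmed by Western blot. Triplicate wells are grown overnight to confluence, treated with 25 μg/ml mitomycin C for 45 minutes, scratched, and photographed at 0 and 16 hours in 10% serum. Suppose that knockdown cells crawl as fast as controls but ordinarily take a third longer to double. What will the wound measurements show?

A scratch can fill both by cells crawling into it and by cells dividing, so slower growth could in principle make the knockdown look less motile. If controls double in roughly 24 hours and knockdown cells in 32, unrestricted growth over 16 hours would increase their numbers about 1.6-fold and 1.4-fold, respectively, a difference of around 12%.

Here, however, both lines have received mitomycin C, which cross-links DNA and, at this dose and exposure, should largely stop division for the duration of the assay, even in 10% serum. Any residual division would contribute only a fraction of that already modest difference. Both monolayers also start confluent, so the slower line does not begin with gaps to fill behind the wound edge.

Closure therefore reflects crawling, which is equally fast in the two lines. The knockdown and control wounds will narrow by essentially the same distance at 16 hours and, for similar starting widths, show the same percentage closure within well-to-well variation.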